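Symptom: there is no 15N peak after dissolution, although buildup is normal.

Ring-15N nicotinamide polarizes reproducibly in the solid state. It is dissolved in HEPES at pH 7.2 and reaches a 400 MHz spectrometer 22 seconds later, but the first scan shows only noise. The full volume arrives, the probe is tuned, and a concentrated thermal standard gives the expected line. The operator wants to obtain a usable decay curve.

Most operators first switch to D2O, filter out the radical, or borrow a transfer magnet. None of these is likely to restore the peak. Near neutral pH, the ring nitrogen loses its polarization within seconds at low field, possibly through proton exchange, even though its pKa is just 3.35.

The remedy is strong alkali, because the lifetime is still improving well past pH 9.

1. Replace the HEPES with 40 mM Tris, 0.2 g/L EDTA and around 0.15 M NaOH at pH 13. Use ordinary water, since D2O can reduce T1 and polarization in base.
2. Put no base in the concentrate, where it causes hydrolysis.
3. Make sure the ejected solution reads pH 12–13, and carry it as it is, without a magnet or protectant.
4. Detect it unneutralized. If acid is essential, mix in a pretitrated dose thoroughly at the spectrometer just before acquisition.

Look for a line near 300 ppm with a T1 of about half a minute. Success varies by laboratory, so confirm the fix against a neutral shot.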